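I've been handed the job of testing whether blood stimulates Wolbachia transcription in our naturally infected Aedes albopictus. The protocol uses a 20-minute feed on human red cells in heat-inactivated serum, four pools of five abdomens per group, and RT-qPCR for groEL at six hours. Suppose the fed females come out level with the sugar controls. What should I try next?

My instinct would be more replicates, but they would all share an ingredient that was heated before the experiment began. Temperature steps adopted by convention can destroy a sensitive function and leave everything looking normal. I remember that some virophages, which are small viruses reliant on giant viruses, reportedly come out of the freezer noninfectious. Nobody knows why, but repeating the test with that stock wouldn't help.

My serum could be the spent stock, in which case I'd be blaming Wolbachia for ignoring a cue that I never delivered.

The inactivation has to be tested as a treatment. In this species it removes the six-hour rise in Wolbachia transcripts and changes hundreds of host genes, though the evidence is narrow and the responsible component unproven. I'll get fresh serum, heat half from each donor at 56°C for 30 minutes, and feed both halves, 1:1 with the same washed cells, alongside sugar. If heating is the explanation, only the unheated group should rise. Until then, I could report only no detectable change after a meal containing heat-inactivated serum.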